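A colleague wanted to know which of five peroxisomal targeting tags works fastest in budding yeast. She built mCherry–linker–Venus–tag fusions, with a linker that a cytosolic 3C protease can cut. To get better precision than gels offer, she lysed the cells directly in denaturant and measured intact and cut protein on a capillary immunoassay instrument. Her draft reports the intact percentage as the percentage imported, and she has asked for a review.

The instrument measures cleavage precisely, but it cannot tell where the cleavage happened. Peroxisomes accept folded proteins along with their binding partners, so the protease can probably enter on the linker and cut it afterward. Denaturant cannot undo cuts made in the living cell, and tags that differ tenfold could look alike.

She should image the same strains live by confocal microscopy, at matched protease levels and fixed, unsaturated settings. Any mCherry released in the cytosol stays there, while any released inside a peroxisome stays inside. She should outline peroxisomes with Venus, subtract background, and divide mean peroxisomal mCherry by mean cytosolic mCherry to get B. The imported fraction is then f = Bv/(Bv + 1 − v), where v, the peroxisomal share of cell volume, is about 0.0085 in glucose-grown yeast. The fastest tag has the highest f.

Protease entry is an inference, so she should also compare the two readouts. An intact fraction far below f would point to cutting after import.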